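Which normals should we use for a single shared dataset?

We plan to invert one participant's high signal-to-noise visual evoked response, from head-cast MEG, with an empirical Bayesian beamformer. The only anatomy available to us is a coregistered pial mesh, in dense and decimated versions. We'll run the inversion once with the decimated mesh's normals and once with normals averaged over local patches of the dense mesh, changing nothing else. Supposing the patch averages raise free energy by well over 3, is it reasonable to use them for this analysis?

Yes. The case where this sort of refinement disappoints is when sources sit on the white surface. There, with recordings and an inversion like yours, patch-averaged and full-resolution normals do little for fit, and the useful change is to aim each dipole from its white vertex at the corresponding pial vertex.

Those link vectors need both surfaces, though. You have just the pial mesh, with no MRI from which to extract a white one, so you cannot build them. Refined normals also do sometimes help on the pial surface, and you would have measured the benefit directly in the very response you want to analyse. A free energy difference of 3 corresponds to an evidence ratio of about twenty to one.

For each retained vertex, average the dense mesh's normals over its patch, scale the result to unit length and regenerate the lead fields. Report the difference as improved fit for this participant. If it comes out well above 3, go ahead with the patch-averaged normals.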